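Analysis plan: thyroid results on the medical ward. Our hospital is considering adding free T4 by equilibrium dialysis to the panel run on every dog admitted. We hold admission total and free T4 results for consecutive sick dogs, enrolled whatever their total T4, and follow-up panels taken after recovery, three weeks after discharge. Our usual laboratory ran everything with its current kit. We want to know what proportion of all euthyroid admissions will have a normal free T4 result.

Data like these arise from a mixture of two groups. Some sick dogs keep a normal total T4, and their free T4 is almost always normal too. In the others, illness lowers total T4 and sometimes free T4 with it. A pooled proportion therefore misleads when it is applied only to dogs with low total T4, for whom anything from about two fifths to nearly all may have normal free T4.

Here, enrolment did not depend on total T4, and the proposed panel will be run on every admission. The mixture we sampled is the mixture we want to describe, so we will use the ordinary pooled proportion without a subgroup correction.

1. We will confirm euthyroidism from normal follow-up results, since low values during illness cannot establish hypothyroidism. Dogs without that confirmation will be listed separately.

2. Each confirmed dog will contribute one admission sample, classified as low, normal or high against the laboratory's reference interval.

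3. We will divide the number with normal free T4 by the number of confirmed euthyroid dogs and give an exact binomial 95% interval.

4. We will multiply the lower reference limit by the assay's coefficient of variation near that limit. Results falling short by less than this amount will be flagged as borderline.

5. We will report the kit, sample handling, illness severity, breeds and any thyroid-suppressing drugs, and label the estimate as applying to euthyroid admissions as a whole.

Only one assay is involved, so no analysis of agreement between methods is needed.

Findings are mixed across laboratories, and our estimate may not hold elsewhere. Any hospital borrowing it should check it against its own patients and laboratory, and we will recheck it if our kit changes.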